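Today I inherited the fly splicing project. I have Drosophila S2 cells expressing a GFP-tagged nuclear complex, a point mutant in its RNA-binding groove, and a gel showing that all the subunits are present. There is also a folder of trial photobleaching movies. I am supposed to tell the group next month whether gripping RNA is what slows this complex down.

What would faster recovery tell me? Tripling mass slows free diffusion only about 1.4-fold, so a large change would suggest a lost anchor without identifying it. My gel cannot settle that. The influenza cap-binding mutant PB2 F363A makes proper trimers and moves some four times faster, but it has also lost most of its hold on RNA polymerase II.

I therefore need replicate pull-downs of mutant and wild type, blotted for endogenous slow partners, starting with polymerase II. I will divide each partner's signal by recovered complex. If that falls, I need another mutant.

Normal recovery could fool me too. PB2 F404A keeps its partner and its usual pace, but whether it loses cap-dependent activity differs among labs. I will measure RNA binding and splicing activity with our own construct, and add an independent substitution if we can afford it.

Then I can compare half-recovery times. If a verified mutant matches wild type, I will report that RNA binding probably does not dominate mobility, while allowing that a small working fraction might behave differently.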